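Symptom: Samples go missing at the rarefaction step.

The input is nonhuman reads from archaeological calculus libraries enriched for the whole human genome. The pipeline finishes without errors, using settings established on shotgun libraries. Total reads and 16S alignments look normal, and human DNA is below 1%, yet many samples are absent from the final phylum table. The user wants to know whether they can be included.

Keeping the shotgun rarefaction threshold is customary when 16S counts look normal, but it presumes that those reads enter OTUs as often as before. Following capture, only about half as many may do so, even where human fragments have become longer. The mechanism is unresolved.

Diagnosis: Divide assigned reads by 16S-aligned reads. Repeat with uncaptured portions of several of the same libraries, keeping all settings fixed. A captured-to-uncaptured ratio near 0.5 fits this problem, although that benchmark has a narrow basis and your protocol may differ. Inspect the rejects for host sequence, chimeras and low complexity.

Remedy: Reset the threshold using the assigned counts you actually have, and compare pairs at that depth. Broad phylum composition is usually preserved, so the samples may well be usable. Verify lower ranks, diversity and function independently before combining them with shotgun results.

Prevention: Predict yield as captured 16S count × shotgun assignment rate × your measured ratio. Allow roughly twofold more sequencing, after confirming that duplicates will not consume the gain.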